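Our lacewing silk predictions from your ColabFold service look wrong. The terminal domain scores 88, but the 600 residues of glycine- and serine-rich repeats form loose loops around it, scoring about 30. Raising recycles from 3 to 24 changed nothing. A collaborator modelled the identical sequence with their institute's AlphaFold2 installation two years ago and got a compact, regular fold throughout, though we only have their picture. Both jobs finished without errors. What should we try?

My best bet is that the two runs had different alignments. ColabFold's MMseqs2 search can leave low-complexity repeats almost unaligned, probably because it suppresses compositionally biased matches, and they then tend to come out as coil. Jackhmmer, used by standard AlphaFold2, can recover far more sequences there and may give a consistent fold. Extra recycles cannot supply that information.

Look first at the coverage plot in your results. If depth collapses over the repeats, that supports this explanation. Then try the following, in order:

- Rebuild the alignment. With the repeats unmasked, run Jackhmmer against UniRef90, small BFD and MGnify, or ask your collaborator to, and merge the hits. Start at 50% query coverage and 20% identity, lowering coverage if you lose the terminal domain's homologues. Confirm that the repeats gained depth, then upload it as a custom A3M and predict five models with eight ensemble passes (num_ensemble). Adding related lacewing silk sequences from transcriptomes may also help.
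- Turn templates on. Standard AlphaFold2 uses them by default, whereas ColabFold usually does not.
- Sample more widely. Run all five models with 8 to 16 seeds and dropout enabled, and inspect the lower-ranked ones, since repeats can switch between loops and solenoids.
- Predict the repeats separately. Use 150 to 250 residue fragments cut at repeat boundaries, and also try several copies together, since silk structure often depends on contacts between chains.

The old picture may also be the misleading one. Extra hits may share only composition, and AlphaFold2 can fold repeats into convincing but spurious beta-solenoids, sometimes with high confidence. Ask whether the picture was coloured by pLDDT and whether the PDB file survives, as its B-factor column holds those scores. Low PAE within the repeats and sensible side-chain packing add confidence. Keep a topology that recurs across independent runs as a hypothesis even at pLDDT near 50, without trusting its atomic details, and report depth and pLDDT per domain for both searches.

If the repeats stay near 30 with deep coverage, keep the terminal domain and report the rest as unresolved. They may really be disordered before spinning. If this is egg-stalk silk, the fibre has a cross-beta structure that a single-chain prediction cannot establish, so build from the published diffraction dimensions and test with CD in solution and FTIR, X-ray diffraction or solid-state NMR on fibres. CD alone can mistake polyglycine-II structure for disorder.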